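# Comparing protein assemblies in exosomes by cross-linking

When you compare aggregated protein between extracellular vesicle preparations, a match by semi-denaturing agarose electrophoresis (SDD-AGE) can hide a difference. In pelleted exosomes from mouse N2a cells carrying the yeast Sup35 NM prion domain, preparations that look alike by SDD-AGE can differ markedly after glutaraldehyde cross-linking and SDS-PAGE, with one rich in monomer and small oligomers and another in larger multimers.

One possible explanation is that SDD-AGE, which detects only SDS-resistant assemblies, misses fragile oligomers; another is uneven cross-linking. The methods differ in gel and detergent treatment as well as cross-linking, so copy the whole protocol before varying its parts.

Match the preparations for target protein. Before adding detergent, mix 10 µL of exosomes with 5 µL of glutaraldehyde to give 0.005% final, and incubate for 15 minutes at 37°C. Stop with 1 µL of 1 M Tris-HCl, pH 8, then run SDS-PAGE and blot. Expect a qualitative comparison.

Always include exosomes from cells expressing only the soluble protein. With Sup35 NM, these give a diffuse cross-linked smear while the corresponding lysate shows no multimers, so a lysate control misses this background. Tight packing of soluble protein inside vesicles is one possible explanation; different loading or neighboring proteins is another. Do not read a smear alone as aggregation.

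Matching for target can leave total protein about sixfold unequal. Extra protein may consume glutaraldehyde and leave more monomer and short ladders. With Sup35 NM, at least part of the difference is probably real, as a filter trap without cross-linker points the same way.

To check, equalize total protein with target-free vesicles and cross-link at 0.005% and at one lower and one higher dose. Added vesicles don't change how tightly the target is packed, so also sonicate an aliquot before cross-linking; the distinct Sup35 NM bands survive sonication. A difference that persists through both checks supports different assembly states. Patterns that converge once total protein is equal point to cross-linking efficiency.

Don't assume that the result or the dose carries over to other proteins, other cell types, or gradient-purified or body-fluid vesicles; check there first.

SDD-AGE is still right for asking whether exosomes contain SDS-resistant aggregates at all, and a soluble-only lysate is an adequate negative control for lysates. To learn which preparation seeds better, test unsonicated exosomes on cells.

Before calling two preparations equivalent, cross-link them alongside soluble-only exosomes. Before attributing a difference to assembly size, check that it persists at equal total protein and after sonication.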